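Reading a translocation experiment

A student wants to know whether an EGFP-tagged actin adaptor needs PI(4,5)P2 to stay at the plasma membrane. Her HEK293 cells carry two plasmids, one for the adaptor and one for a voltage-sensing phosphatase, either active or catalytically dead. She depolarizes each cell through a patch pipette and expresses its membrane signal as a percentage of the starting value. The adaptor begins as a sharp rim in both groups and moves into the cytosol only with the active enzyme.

Such percentages can mislead when a phosphatase is recruited to Lyn11-FRB. That anchor can itself displace a peripheral protein, and the loss goes unseen because dead-enzyme cells share it and normalization erases it. One then compares unnormalized localization with and without the anchor, and checks negative results by constitutive depletion.

A voltage-sensing phosphatase, however, sits in the membrane through its own transmembrane segments, so these cells contain no recruitment anchor. The student should compare her normalized active and dead traces as planned. Release confined to the active group supports a need for PI(4,5)P2 in retention.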